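Deleting movement-spoiled frames from brain scans is supposed to allow fair comparisons between people. However, a fidgety person loses many frames and a still person few. Motion averaged over the surviving frames can look similar in both, while unequal data loss still affects the results. Whenever cleaning takes more from some subjects, the remainder tells an incomplete story.

**Exercise**

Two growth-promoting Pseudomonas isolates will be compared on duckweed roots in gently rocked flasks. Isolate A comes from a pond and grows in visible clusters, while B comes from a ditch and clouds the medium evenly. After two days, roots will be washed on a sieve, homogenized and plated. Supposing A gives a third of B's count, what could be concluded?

**Solution**

The comparison follows a step that may cost the isolates unequally. Cells passing through the sieve are the deleted frames, and A is potentially the fidgety subject. We could conclude only that fewer colony-forming units of A are recovered after washing. Calling it the poorer colonizer might reverse the truth.

Floc-forming Bacillus can build thick root biofilms that rinsing shears off. For these isolates that is a suspicion, so photograph roots before and after two slow dips, and never prolong washing to remove clusters. Also put at least six colonized plants per isolate into fresh medium, each beside a sterile plant that can be told apart, and plate the new roots after 48 hours. If A loses much biomass yet spreads better, read its direct count as a lower bound and rely more on spread.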